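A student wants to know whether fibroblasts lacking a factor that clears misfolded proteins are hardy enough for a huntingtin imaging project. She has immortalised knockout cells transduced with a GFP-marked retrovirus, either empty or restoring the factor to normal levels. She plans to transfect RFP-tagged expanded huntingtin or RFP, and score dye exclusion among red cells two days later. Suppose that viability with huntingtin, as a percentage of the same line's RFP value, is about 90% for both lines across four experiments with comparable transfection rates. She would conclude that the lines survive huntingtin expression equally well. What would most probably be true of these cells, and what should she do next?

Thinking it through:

The rescued line is a good comparator, since both lines share their immortalisation and GFP vector. Comparable transfection rates make unequal delivery unlikely, and four experiments make a fluke unlikely too. So I believe the 90%, but I need to work out what it measures.

Each line is divided by its own RFP value. Rescued cells at 81% with huntingtin and 90% with RFP give 90%, but so do knockouts at 36% and 40%. The calculation erases any harm common to both transfections. Could that harm be large? Transient transfection combines reagent stress with production of perhaps millions of foreign protein molecules per cell. If even a few percent misfold, that is a considerable load for cells with defective clearance, so RFP is hardly a neutral baseline. Tolerating GFP from one or a few retroviral copies is little reassurance, because the dose is usually much lower and those cells are established survivors.

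Expanded huntingtin, by contrast, often kills dividing fibroblasts slowly, so over two days the stress of transfection could easily outweigh its specific toxicity. Similar percentages of red cells would not exclude this, because reagent toxicity can remove red and nonred cells together. Dead cells also detach or leak soluble RFP within hours, so even raw dye exclusion among red cells misses much of the accumulated loss.

My best reading is that huntingtin adds little detectable death by day two, while the knockouts may well survive the whole procedure worse. I am only moderately confident of that fragility, but certain that these ratios cannot exclude it. She should first compare the unnormalised RFP viabilities she already has, then repeat the experiment counting absolute live cells per well, red and total, alongside untransfected wells of each line. Whether enough healthy red knockouts remain through her imaging window should decide the project.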